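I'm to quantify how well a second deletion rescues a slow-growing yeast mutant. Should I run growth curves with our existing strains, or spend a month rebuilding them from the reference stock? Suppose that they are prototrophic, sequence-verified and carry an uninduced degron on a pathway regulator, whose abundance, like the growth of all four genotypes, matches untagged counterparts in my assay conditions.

A tag inside the pathway makes me pause. It can reduce its protein to a level that normal cells tolerate but mutants respond to, so it needn't cancel across strains. Ndt80's degron, for instance, lowers it about tenfold without auxin or TIR1 and suppresses spo13Δ, a rescue easily pinned on another gene.

To mislead me, though, this tag would have to change how the mutants grow. Protein levels and growth both match the untagged versions, including the single and double mutants, and those are exactly the comparisons that settle it. Rebuilding would buy nothing. I'll run independent cultures of the existing strains, compare double with single, and attribute any improvement to the second deletion.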